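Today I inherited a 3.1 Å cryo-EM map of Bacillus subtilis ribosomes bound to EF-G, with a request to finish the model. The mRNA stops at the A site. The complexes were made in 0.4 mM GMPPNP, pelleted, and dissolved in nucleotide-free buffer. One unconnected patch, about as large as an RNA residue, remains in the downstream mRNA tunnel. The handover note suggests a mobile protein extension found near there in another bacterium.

An unoccupied RNA-binding site can hold a nucleotide from the assembly mix even after pelleting. Our tunnel is unoccupied and saw 0.4 mM GMPPNP, so the final buffer excludes nothing. Before borrowing another species' extension, I will fit GMPPNP, checking for a stacked base and phosphates near basic residues or magnesium. If it beats other additives in the half-map withheld from refinement, I will record it as a probable reconstitution artifact with no implied function. Such retention is poorly established, so confirmation means omitting or swapping the analog.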